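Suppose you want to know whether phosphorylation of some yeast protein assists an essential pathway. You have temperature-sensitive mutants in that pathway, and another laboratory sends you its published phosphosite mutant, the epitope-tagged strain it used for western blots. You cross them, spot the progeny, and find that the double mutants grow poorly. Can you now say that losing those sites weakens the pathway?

Those spots are produced by cells making a protein with two alterations, the substitutions and the tag. Both travel together through your cross, so the plate reports their combined effect, which can be opposite to that of the substitutions alone. With a TEV-9Myc tag, net1-6cdk reportedly worsens mitotic exit network mutants. Without it, the allele suppresses them.

You may suggest a tagged wild-type control. But what if the tag matters only on the mutant protein? Your control looks perfect, and your conclusion is still backwards.

So rebuild before you cross. Amplify the substitutions, leaving the tag behind. Put a counterselectable cassette into the native locus of your wild type, and replace it with that fragment. Sequence the whole gene through its stop codon. Then cross, and spot independent doubles beside single-mutant siblings, both below and above their temperature limit.

The evidence for reversal comes from one allele and is partly unpublished, so do not conclude that tags usually mislead. To check yours, compare wild type and mutant, each with and without the tag.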